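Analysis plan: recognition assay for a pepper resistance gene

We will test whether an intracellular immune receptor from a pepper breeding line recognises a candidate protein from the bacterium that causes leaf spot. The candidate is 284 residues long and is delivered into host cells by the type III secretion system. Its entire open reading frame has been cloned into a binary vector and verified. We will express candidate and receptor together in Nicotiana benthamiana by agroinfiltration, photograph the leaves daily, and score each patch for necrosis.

The existing full-length clone will serve as the test construct. Construct boundaries become a concern when an effector has a cleavable signal peptide, as most secreted fungal proteins do. Cutting at an unusually distant predicted site may remove residues needed for recognition, while leaving the peptide on can also prevent a response. Such candidates need the complete protein tested beside staggered truncations.

Our candidate travels through the type III system, which does not use a cleaved signal peptide. There is therefore no signal peptide boundary to choose, and we will proceed without a truncation series.

Each leaf will carry four treatments: candidate with receptor, candidate with empty vector, receptor with empty vector, and a known recognised pair. We will match Agrobacterium densities, rotate patch positions and repeat the assay on independent batches of plants.

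We will report the proportion of necrotic patches for each treatment. Reproducible necrosis that requires both partners will count as evidence of recognition. If only the known pair responds, we will report that recognition was not detected in this assay.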